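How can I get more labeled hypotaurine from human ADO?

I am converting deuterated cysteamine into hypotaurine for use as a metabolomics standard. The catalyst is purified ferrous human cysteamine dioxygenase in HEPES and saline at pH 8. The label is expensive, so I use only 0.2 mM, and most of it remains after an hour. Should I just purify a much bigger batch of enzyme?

Try concentrated glycerol before making more protein, since an ordinary buffer may be wasting the enzyme you have. Mouse ADO works about seven times faster on dilute cysteamine in 55% glycerol, probably because the substrate more readily grips the iron with its amine as well as its thiolate. The evidence is slim and confined to the mouse enzyme, so yours needs a pilot with unlabeled substrate.

Set up three 1 mL reactions containing 0, 500 and 688 µL of 80% glycerol, giving 0, 40 and 55% by volume. Deduct whatever your enzyme stock contributes. Give each 40 µL of 0.5 M HEPES at pH 8, 50 µL of 1 M NaCl and the necessary water. Mix, equilibrate with air at 25 °C, and add enzyme followed by fresh cysteamine. Maintain gentle aeration and run parallel tubes without enzyme.

Choose the condition that forms hypotaurine fastest, using diluted samples and glycerol-matched calibrants for mass spectrometry. Don't swap in another thickener or a carrier protein, because sucrose, PEG-200 and BSA all inhibit mouse ADO.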